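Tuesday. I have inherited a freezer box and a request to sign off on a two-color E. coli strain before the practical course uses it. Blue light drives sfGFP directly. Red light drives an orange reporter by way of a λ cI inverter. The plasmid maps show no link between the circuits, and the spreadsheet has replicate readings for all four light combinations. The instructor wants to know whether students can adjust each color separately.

I need a column for cI first. It peaks when orange is off, and it could lower sfGFP despite those maps. Looking only for burden would have me searching for a dip in the wrong wells.

With blue on, I'll divide background-corrected sfGFP per OD with red by the value without red. Above one points toward cI, below one toward burden, and near one could be cancellation. Since this suppression has little testing behind it, I'll also run the red sensor without its inverter. If the red dependence vanishes there, the inverter is implicated.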